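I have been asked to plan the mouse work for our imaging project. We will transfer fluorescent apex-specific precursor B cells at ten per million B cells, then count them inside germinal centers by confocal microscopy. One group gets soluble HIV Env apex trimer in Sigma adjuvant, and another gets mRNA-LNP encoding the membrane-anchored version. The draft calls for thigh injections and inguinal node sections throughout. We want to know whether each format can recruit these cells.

What would I conclude if the protein sections held no donor cells? Very little. This kind of trimer in Sigma adjuvant can barely prime rare precursors from muscle, yet work at the same dose intraperitoneally. Using a microscope does nothing to remove that false negative. My main change is therefore to give the protein intraperitoneally and section the spleen, keeping thigh protein as a third group to control for route.

I will immunize 24 hours after transfer, confirming splenic precursor frequency in spare recipients. For each protein dose, I will dilute 10 μg of trimer in 100 μL of PBS, add 100 μL of adjuvant, and mix for at least 25 minutes. All 200 μL goes into the lower right abdomen through a 26–27G needle at about 30°. The mRNA mice get 10 μg in 100 μL total in the thighs. Every muscle injection must fit our approved volume limits.

I will take spleens from intraperitoneal mice and inguinal nodes from the rest, using day 8 for early protein priming, day 13 for comparison, and day 42 for persistence. I will score donor cells as a percentage of germinal center B cells, saving unfixed tissue to confirm specificity with antigen and epitope-knockout probes.

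Handsome host germinal centers will not prove that the apex arrived intact. The trimer might lose its structure in muscle, although that explanation is untested. Before believing a negative, I need epitope-specific serum IgG measurements and an intraperitoneal positive control at about 100 precursors per million. Even this route may give weak responses with low-affinity precursors or at one per million.

My report will compare whole regimens, since route, tissue, effective dose, and membrane anchoring all differ. Evidence for the route effect covers just one trimer and adjuvant in mice, so my third group will show whether it holds for ours.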